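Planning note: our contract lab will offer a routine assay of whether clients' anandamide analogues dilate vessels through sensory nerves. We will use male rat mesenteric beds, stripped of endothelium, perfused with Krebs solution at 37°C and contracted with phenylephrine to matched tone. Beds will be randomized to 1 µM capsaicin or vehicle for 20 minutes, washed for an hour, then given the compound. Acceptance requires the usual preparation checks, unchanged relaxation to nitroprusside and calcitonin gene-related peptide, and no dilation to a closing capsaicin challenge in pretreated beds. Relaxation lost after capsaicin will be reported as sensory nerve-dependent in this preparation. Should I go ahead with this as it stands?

The main question is whether anything besides loss of sensory nerve function could make a compound relax pretreated beds less than vehicle beds. Capsaicin first releases neuropeptides and then leaves the sensory endings unresponsive. The released calcitonin gene-related peptide could linger or desensitize its receptors, but you wash for an hour, match tone and require an unchanged response to that peptide. Capsaicin is lipophilic, so some may remain in the tissue, but its direct effects on smooth muscle mainly arise at higher concentrations, and matched contraction with preserved nitroprusside relaxation covers that concern.

Your analogues are also lipophilic and may adsorb to tubing or be hydrolyzed in the bed. Those losses should affect both randomized arms alike, shifting apparent potency without creating a capsaicin-sensitive response. Endothelial mediators are excluded by denudation and your usual preparation checks. A metabolite could be the active species, or the compound could reach the nerves through a target other than TRPV1, but the relaxation would still be sensory nerve-dependent, which is all you propose to report.

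The nerves could also recover during the wash, which the closing capsaicin challenge tests. An active analogue might itself desensitize surviving endings before that challenge, but incomplete pretreatment would leave extra relaxation in the pretreated arm. It would therefore understate nerve dependence, and could not produce the loss on which your positive report rests. Likewise, any capsaicin carried into vehicle beds through shared apparatus would shrink the difference, and ordinary cleaning of the lines deals with it. Placing the challenge last keeps it from affecting the test response.

Your wording confines the finding to this preparation, so it promises nothing about intact vessels, females or other vascular beds. I see little risk of wrongly attributing relaxation to sensory nerves under these acceptance criteria, and you can go ahead as it stands.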